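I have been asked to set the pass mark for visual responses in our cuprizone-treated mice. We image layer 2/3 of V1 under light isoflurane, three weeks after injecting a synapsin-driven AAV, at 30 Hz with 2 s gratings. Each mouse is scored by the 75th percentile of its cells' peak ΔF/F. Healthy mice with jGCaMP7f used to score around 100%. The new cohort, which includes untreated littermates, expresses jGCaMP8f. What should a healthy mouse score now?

These peaks arise when a grating drives a train of spikes, fluorescence builds up, and the scanner samples it every 33 ms. jGCaMP8f decays quickly, so it probably accumulates less signal, and its brief peaks fall between frames. Its larger single-spike response therefore misleads me here. I should expect only about 0.4 times the jGCaMP7f peak, whereas jGCaMP8m would give about 0.85 times and jGCaMP8s about 1.9 times.

Those factors suit my preparation, stimulus and frame rate, so my expected centre is 100% × 0.4 = 40%. Even a seemingly generous pass mark of 70% would fail healthy mice.

To borrow the factor, I need matching analysis: five trials, consistent cell inclusion, 0.7 times neuropil subtracted, a 0.7 s prestimulus baseline, and peaks at each cell's preferred grating. I will select responsive cells by one-way ANOVA at P < 0.01 for an evoked increase, with no amplitude floor.

The factor rests on limited evidence and gives no between-animal spread. I will check it against the untreated littermates and set the actual pass mark from their per-mouse scores.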